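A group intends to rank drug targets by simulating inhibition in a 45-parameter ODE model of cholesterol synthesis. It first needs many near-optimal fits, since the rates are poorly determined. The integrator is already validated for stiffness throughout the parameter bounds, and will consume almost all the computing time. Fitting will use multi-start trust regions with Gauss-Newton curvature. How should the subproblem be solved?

Stiffness is the obvious concern, but the integrator is validated for it. What remains is how closely to obey an inexact forecast. Whichever move looks best among all possibilities may owe its appeal to forecasting error.

The forecast here uses an approximate Hessian, which is probably why full, exact solutions often return fewer good fits per gradient evaluation than restricted ones. With fewer fits, a target could appear reliable merely because the parameter sets contradicting it were never found.

The group should default to minimizing within the plane of the scaled gradient and Newton direction, obtaining the latter by SVD-based least squares. Because evidence from other groups points both ways, it should also run a small common set of starts through both solvers. A run succeeds if it ends within two negative log-likelihood units of the best from either. Exact solving earns its place only if it clearly leads after both total successes and successes per gradient evaluation are inspected.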